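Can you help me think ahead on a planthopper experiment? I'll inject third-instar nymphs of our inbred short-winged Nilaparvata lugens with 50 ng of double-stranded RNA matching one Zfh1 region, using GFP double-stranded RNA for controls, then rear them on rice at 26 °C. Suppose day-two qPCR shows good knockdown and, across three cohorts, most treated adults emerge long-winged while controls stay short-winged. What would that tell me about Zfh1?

The GFP group accounts for injection and exposure to double-stranded RNA, while the inbred stock and shared rearing conditions make a spontaneous switch across three cohorts very unlikely. The qPCR confirms that Zfh1 falls before the late nymphal period in which wing form is settled.

With a single targeting region, could another gene be responsible? That would require a close enough sequence match to silence it substantially, and it would have to be one of the relatively few genes whose loss produces long wings, such as FoxO or InR2. Each small RNA is only a minor part of the pool cut from a long duplex, so stray matches usually act weakly. A coherent switch to the other natural morph is also very different from general sickness or failed moulting. A second, non-overlapping fragment is the usual confirmation for publication, and I would expect it to agree.

You would have good evidence that Zfh1 is required for short-wing development in this strain, normally acting in nymphs to suppress the long-winged fate.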